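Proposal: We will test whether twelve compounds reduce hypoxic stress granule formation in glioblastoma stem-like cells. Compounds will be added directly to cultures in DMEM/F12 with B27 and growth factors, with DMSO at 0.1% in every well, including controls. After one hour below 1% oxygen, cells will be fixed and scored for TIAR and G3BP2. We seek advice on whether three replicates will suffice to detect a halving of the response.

Review: Solvent effects are the customary objection to such screens, but DMSO is matched throughout.

My concern is that the cells remain in their maintenance formulation during the challenge. If something in that formulation already restrains the response, the untreated control is effectively a treated sample, and an inhibitor has little left to inhibit. Here every well contains roughly 0.5 mM sodium pyruvate from the DMEM/F12. Vehicle counts may be so low that a halving is undetectable, and active compounds would be discarded.

Pyruvate can block granule induction by hypoxia in glioblastoma cells, perhaps through its antioxidant activity. Few lines have been examined, so establish your baseline before settling the replicate number. Pilot the present medium against serum-free, high-glucose DMEM containing glutamine but no pyruvate, and against that DMEM with 1 mM pyruvate, each in hypoxia and normoxia. Without pyruvate, an hour can leave most primary cells positive, which would give you room to measure a decrease.

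If the pilot bears this out, revise the protocol to rinse all wells into pyruvate-free medium an hour before hypoxia, adding compounds or vehicle at that change. Start from triplicates of at least 100 cells per condition, and use the pilot's variation in that medium to decide whether you need more.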